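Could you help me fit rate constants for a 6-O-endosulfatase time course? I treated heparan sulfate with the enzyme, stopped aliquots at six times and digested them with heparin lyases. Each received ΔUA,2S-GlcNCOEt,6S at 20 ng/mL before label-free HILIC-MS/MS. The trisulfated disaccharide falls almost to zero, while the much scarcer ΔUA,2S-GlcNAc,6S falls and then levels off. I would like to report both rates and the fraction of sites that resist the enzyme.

Inject your internal standard by itself, in replicate at 20 ng/mL, and read the ΔUA,2S-GlcNAc,6S transitions. These compounds are close analogues, and background from a constant spike would look just like a resistant fraction. It can leave this analyte with a floor around tenfold above the trisulfated one's, though that estimate is thinly supported and your lot may differ.

Run solvent first to exclude carryover, then try half and double the spike. A peak whose raw area scales accordingly comes from the standard.

Next, divide summed analyte fragment areas by the standard's area to get R. Calibrate R against amount, including low levels, and convert each time point using (R − mean spiked-blank R)/slope. Your quantification limit is about 10s/slope, with s the standard deviation of the blank ratios. Verify it with replicate low standards.

Fit the corrected amounts, treating later points below that limit as upper bounds. If too few remain, repeat with less spike or another lot. Claim resistant sites only if the plateau stays quantifiable after correction.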